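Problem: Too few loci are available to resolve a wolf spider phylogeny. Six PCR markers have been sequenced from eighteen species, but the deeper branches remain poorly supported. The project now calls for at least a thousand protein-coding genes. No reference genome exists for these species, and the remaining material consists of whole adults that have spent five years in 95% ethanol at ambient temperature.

Likely cause: The specimens are being treated solely as a DNA source. Spiders stored this way can still give transcriptomes with roughly 90% of BUSCO genes and thousands of shared single-copy orthologs. Capture reaches only baited loci, while shotgun reads are largely noncoding.

Remedy: Attempt RNA sequencing before replacing the material.

1. Set vouchers aside and select a few adults, including the longest stored.
2. Blot off the ethanol and pulverize each entire body over liquid nitrogen.
3. Isolate RNA using 900 µl TRIzol with 8 µl glycogen carrier, increasing volumes for large spiders.
4. Rank extracts by Bioanalyzer Pico size distribution. Integrity numbers mislead where 28S rRNA is naturally split.
5. Amplify cDNA with a low-input kit, make Nextera XT libraries, and read 500–700 bp fragments as 250 bp pairs.
6. Assemble with rnaSPAdes, remove contaminants, and identify orthologs.

If recovery stays low: Subsample the reads. A gene count that is still climbing calls for more depth. Otherwise, extract a spare, since individual success is unpredictable. Move to DNA or fresh animals after repeated failures.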